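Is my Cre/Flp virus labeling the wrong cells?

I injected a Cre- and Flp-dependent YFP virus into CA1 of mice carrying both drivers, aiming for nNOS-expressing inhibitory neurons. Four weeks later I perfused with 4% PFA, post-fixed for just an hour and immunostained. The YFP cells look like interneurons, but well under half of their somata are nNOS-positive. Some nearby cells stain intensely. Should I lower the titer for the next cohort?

The 4% perfusion is what stands out. That concentration can conceal nNOS, probably by masking epitopes, and a one-hour post-fix is no guarantee against it. Perhaps half of your stainable somata could look negative while strong expressers still shine.

Before changing titer, try brief 1% PFA in 0.1 M phosphate buffer, pH 7.4, with no exposure to 4%. Decapitate under deep anesthesia and immerse blocks at 4°C. Timing isn't validated, so test one, two and four hours, keeping the shortest that preserves YFP and morphology throughout. Wash promptly, embed in agarose and cut 50 µm sections. Support for this is limited and antibodies differ, so include 4% tissue with the same stimulation history in the staining run.

Score 100 × double-positive somata / all YFP somata per mouse and fixation, using thin confocal planes. Expect pyramidal cells to stain, which rules them out as negative controls. Your score will still omit cells with nNOS only in their processes. To test leakage directly, inject animals lacking Cre and animals lacking Flp.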